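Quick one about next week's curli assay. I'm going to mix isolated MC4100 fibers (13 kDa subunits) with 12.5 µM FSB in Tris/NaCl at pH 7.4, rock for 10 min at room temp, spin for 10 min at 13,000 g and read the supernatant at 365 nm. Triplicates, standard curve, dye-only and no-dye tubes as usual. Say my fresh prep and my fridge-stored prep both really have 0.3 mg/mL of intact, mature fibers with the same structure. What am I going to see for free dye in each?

This assay measures the dye left behind when fibers are pelleted. At 0.3 mg/mL in the assay, 13 kDa subunits amount to about 23 µM, against 12.5 µM FSB. Equal amounts of structurally identical fiber offer equal numbers of sites, so a difference would have to come from the reagents or handling.

FSB itself could conceivably loosen or reshape the fibers. To matter, it would have to change their binding capacity or release unpelletable fragments within about twenty minutes. Mature curli withstand SDS and usually need concentrated formic acid or similar treatment to depolymerize, so about half a dye molecule per subunit at neutral pH is very unlikely to do that. Any subtle effect would also apply to both preparations.

The tubes and buffer could remove some dye through adsorption or salt-promoted aggregation. Any such loss should be small at this concentration, shared by both samples, and visible in dye-only tubes taken through the same rocking and spin.

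The spin could leave fine fibers suspended, adding both scatter and bound dye at 365 nm, while refrigeration could encourage clumping. A noticeable difference would require a substantial fraction of one preparation to escape pelleting or become inaccessible to dye. Isolated mature curli already form readily sedimented tangles that a small dye can penetrate, so neither is likely. Thoroughly resuspending both stocks and bringing them to room temperature is sufficient, and the no-dye tubes will reveal residual scatter.

The fresh and stored preparations should leave essentially the same free FSB concentration, both clearly below the 12.5 µM dye-only value. The exact level depends on affinity and the number of sites. As a rough illustration, one site per subunit and a dissociation constant of 3 µM would leave 2 to 3 µM free in each.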